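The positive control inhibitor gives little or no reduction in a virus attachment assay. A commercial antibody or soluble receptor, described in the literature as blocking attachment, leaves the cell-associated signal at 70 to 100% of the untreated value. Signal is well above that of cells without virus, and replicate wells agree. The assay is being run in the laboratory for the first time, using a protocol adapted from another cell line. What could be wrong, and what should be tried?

Most likely, much of the virus is binding to something other than the receptor, such as heparan sulfate or the plastic. A no-virus control cannot reveal this, and the balance differs between cell lines. Run virus through blocked wells without cells, and try preincubating it with heparin at 10 to 100 µg/mL. If plastic is responsible, block with 1 to 2% BSA, or bind in suspension and change tubes before lysis.

Next, there may be too little inhibitor for the input, since attachment assays often use far more virus than neutralization assays. Try tenfold and hundredfold less virus, with inhibitor up to about 50 µg/mL. Preincubate soluble receptor or antiviral antibody with the virus for an hour, but antireceptor antibody with the cells. Keep it present during binding for an hour on ice, then wash cold three or four times.

Finally, the reagent may be inactive or unsuited to your strain, so check the clone and try a fresh lot.

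The quickest way to separate these is to warm duplicate wells after washing and measure infection. If infection falls but binding does not, the reagent works, and either irrelevant binding dominates or it acts after initial attachment. If neither falls, suspect dose or reagent.

If the reagent works and your virus attaches in stages, also try binding for 20 minutes at 37°C, measuring total cell-associated virus without protease stripping. Binding on ice may mostly report tethering and miss the firmer receptor binding that your control blocks.

Should it still fail, use the published cell line and binding temperature as a benchmark, and adopt heparin or heparinase as your control if either works, though these validate only the detection of tethering.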